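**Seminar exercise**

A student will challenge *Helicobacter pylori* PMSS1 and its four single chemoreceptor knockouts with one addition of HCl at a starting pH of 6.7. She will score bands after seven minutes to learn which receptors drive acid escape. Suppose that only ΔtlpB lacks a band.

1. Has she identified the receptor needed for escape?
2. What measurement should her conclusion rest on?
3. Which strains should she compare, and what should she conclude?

**Answer 1.** Her score comes minutes after a bulk addition, so it does not show what cells do on first meeting acid. She has not identified the receptor. The TlpB knockout flees a point source within seconds despite its missing band.

**Answer 2.** It should rest on early video at a tiny, steady source. She inserts a microinjection needle containing 100 mM HCl at 30 hPa and films at 30 frames per second, from 10 seconds before insertion to 20 seconds after. In three to five movies per strain, she divides the swimming tracks in each six-frame block by the pre-insertion count. Fleeing cells mostly clear the view in about 10 seconds.

**Answer 3.** She needs double knockouts as well as the singles, wild type and nonchemotactic ΔcheW. All four singles escape, because TlpA and TlpD substitute for each other in this strain, and deleting both abolishes the response. She should expect ΔtlpA ΔtlpD to keep swimming near the needle while wild type leaves, and on seeing this, assign escape jointly to TlpA and TlpD.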